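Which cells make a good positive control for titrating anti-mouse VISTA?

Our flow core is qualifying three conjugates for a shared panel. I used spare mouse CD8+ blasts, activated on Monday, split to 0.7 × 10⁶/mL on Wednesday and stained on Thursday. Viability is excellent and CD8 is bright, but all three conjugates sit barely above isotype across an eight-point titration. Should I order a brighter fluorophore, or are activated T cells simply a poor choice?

**Accepted answer**

Change Wednesday's split before buying anything. Activated mouse CD8+ cells can express VISTA for weeks, yet a day at less than about 3 million cells/mL is enough for it to disappear from their surface. Yours were around fourfold under that, and a brighter dye cannot reveal a missing antigen. Packed cultures should remain positive for at least three days.

Start a fresh batch. At each wash or split, count live cells and allow no more than 1 mL per 3 million, so 18 million get up to 6 mL. Try 200 µL per well in a 96-well plate. They will be hungry, so watch viability and swap some spent medium for an equal amount of fresh. Harvest immediately before titrating.

Only one laboratory is behind that number, so confirm it locally. Seed 0.5, 1, 2, 3 and 5 million/mL, and stain against isotype beforehand, after 24 hours and on your intended titration day. Adopt the thinnest culture that stays healthy and positive. I would avoid substituting human blasts, which may have no detectable VISTA in culture.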